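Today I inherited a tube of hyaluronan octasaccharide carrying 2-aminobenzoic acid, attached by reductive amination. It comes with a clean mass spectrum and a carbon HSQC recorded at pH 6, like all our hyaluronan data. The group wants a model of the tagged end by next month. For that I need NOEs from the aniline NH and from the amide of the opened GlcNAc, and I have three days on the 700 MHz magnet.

I should expect to work near pH 9.4. Generic rates say the amide will be gone by then, but it can survive, and the aniline NH probably needs that much base to slow its exchange. That value comes from just one compound, so I'll run 1D spectra from pH 6 to 10 at my NOESY temperature, closely spaced beyond 8.5, and choose wherever the weaker NH is best. Then I'll compare proton and carbon shifts with those at pH 6. Only if they barely move will I apply the model near neutrality.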